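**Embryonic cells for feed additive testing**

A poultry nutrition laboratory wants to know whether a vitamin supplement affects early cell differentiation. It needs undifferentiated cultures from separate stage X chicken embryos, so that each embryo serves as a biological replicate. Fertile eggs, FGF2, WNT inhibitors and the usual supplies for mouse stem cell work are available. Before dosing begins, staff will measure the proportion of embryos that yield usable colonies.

A hasty trial on primary mouse embryonic fibroblasts would suggest that the eggs are poor, because only about one embryo in ten yields stem-like colonies. In this medium, that feeder lets most chicken cells differentiate, even with two WNT inhibitors. On the STO mouse fibroblast line, expect most embryos to succeed.

Seed each dissociated area pellucida onto mitomycin-inactivated STO with IWR-1, XAV-939 and 4 ng/mL FGF2. Schedule dosing early, since cultures last only several passages. The evidence covers one breed, so first try your feeder batch with surplus eggs.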